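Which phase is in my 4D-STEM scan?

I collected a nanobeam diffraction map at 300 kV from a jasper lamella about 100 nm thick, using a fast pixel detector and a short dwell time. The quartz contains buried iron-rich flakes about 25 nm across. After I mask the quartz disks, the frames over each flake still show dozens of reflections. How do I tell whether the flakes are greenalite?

Best answer: Amorphize the surrounding quartz, then rescan. Your probe crosses both minerals, so double diffraction creates extra disks that your mask misses. Quartz loses its crystallinity faster than greenalite does.

Keep your first scan. Spread the beam over a flake and its surroundings, checking periodically until a diffuse halo near 4 Å replaces the quartz reflections. Their double diffraction disappears too. Index the disks that stayed in place, requiring both 7.2 Å basal planes and the roughly 23 Å superlattice in edge-on flakes. Dose thresholds are unmeasured, so practice on a spare flake.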